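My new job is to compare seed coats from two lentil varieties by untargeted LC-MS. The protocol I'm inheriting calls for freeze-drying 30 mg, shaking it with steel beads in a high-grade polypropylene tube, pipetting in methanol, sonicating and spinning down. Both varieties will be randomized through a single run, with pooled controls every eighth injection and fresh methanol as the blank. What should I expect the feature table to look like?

Most people would ask about instrument drift, but the randomized order and regular pooled controls already cover it.

Reading the steps again, I see that the sample never leaves the container in which it is ground. A grinder wears its container as well as its contents, and where the container is plastic, organic solvent can then pull contaminants from the worn surface. High quality doesn't prevent this.

That is known for dry-milled hair. For seed coats it's a reasonable suspicion, with steel again hitting polypropylene and methanol following. I therefore expect a table padded with plastic-derived features, which a blank of fresh methanol won't flag, and I could mistake them for lentil chemistry. Some true features may also be suppressed or missing. A better blank would help with the padding but wouldn't restore those. I can't predict how large either effect will be.

I'll change the protocol so that the powder leaves the scratched tube while still dry. It goes, without beads, into a clean tube that I've tared, and whatever clings to the old wall stays there, unscraped and unrinsed. I'll weigh what arrives, add 1 mL of methanol, and express intensities per milligram transferred. Blanks will go through milling and a mock transfer, and features below three times their blank intensity will be dropped. Comparing these with blanks extracted in milled tubes should show how much the move helps. Since empty tubes may wear differently and debris may travel with the powder, I'll also search the seed extracts for polymer series.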